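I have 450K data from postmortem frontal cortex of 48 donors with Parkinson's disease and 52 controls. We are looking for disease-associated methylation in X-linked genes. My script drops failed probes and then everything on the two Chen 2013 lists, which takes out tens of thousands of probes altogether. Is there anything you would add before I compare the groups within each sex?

Lists of polymorphic probes cover the sex chromosomes unevenly, and Chen's has no X or Y entries, although its cross-reactive companion has both. Your large total therefore hides an X set that is still unfiltered for variants, which could mimic disease effects.

Join each list to the manifest and tally unique probes by chromosome. Keep the cross-reactive filter, and add a recent variant annotation with confirmed X entries. At minor allele frequencies above 1%, it should flag roughly 150–180 X probes. Report its version, the threshold and your actual losses.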